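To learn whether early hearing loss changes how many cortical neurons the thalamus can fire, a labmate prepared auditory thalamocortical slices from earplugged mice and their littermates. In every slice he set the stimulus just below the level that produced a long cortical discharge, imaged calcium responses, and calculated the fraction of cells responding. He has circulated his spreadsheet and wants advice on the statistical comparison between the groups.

The fractions need remeasuring before any test is chosen. His rule ties stimulus strength to the threshold for UP states, the network discharges he was avoiding. That threshold often lies below the one for short-latency firing, so he may have missed most direct targets. Worse, a group with more excitable cortex would receive less current and could falsely appear to have weaker thalamic drive.

He should instead establish, slice by slice, a current that repeatedly sets off UP states in regular ACSF but fails to in ACSF made with 4 mM CaCl₂, 4.2 mM MgCl₂ and neither phosphate nor sulfate. After verifying that the exchange has spared the early field potential, he should average a minimum of nine discharge-free trials in the second solution and score cells exceeding three baseline standard deviations. Those fractions can be compared, treating the animal as the independent unit.

The order of the thresholds is only weakly documented, so he should measure both in each group using increasing currents. He should also note that extra divalents can silence marginal responders, perhaps unequally between groups.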